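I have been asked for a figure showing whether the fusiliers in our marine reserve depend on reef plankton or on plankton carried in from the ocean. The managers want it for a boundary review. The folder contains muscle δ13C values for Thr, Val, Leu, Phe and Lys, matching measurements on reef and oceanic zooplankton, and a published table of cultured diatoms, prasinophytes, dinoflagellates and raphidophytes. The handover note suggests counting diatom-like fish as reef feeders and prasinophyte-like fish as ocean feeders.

The whole figure would rest on telling diatoms from prasinophytes, and I see no isoleucine for the fish. Had lysine been missing, I would still expect four separate algal groups. Without Ile, I expect precisely these two to overlap. If I simply used the matching columns, nearly arbitrary labels could become advice about a boundary.

First, I will ask whether Ile was measured but never exported, or whether tissue remains. That would help more than anything else.

Second, I need my own error rate, because the evidence for the overlap is limited to one library. I will subtract each culture's panel mean from its δ13C values, once with all six amino acids and once with my five. For each version, I will drop one redundant centred column, run linear discriminant analysis with leave-one-out validation, and inspect the confusion between every pair. Good results for the other algae could flatter the overall score.

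Third, if the pair merges and Ile is gone, I will abandon algal assignment. A pooled class would contain both of the answers that the managers want distinguished. I will centre fish and zooplankton over the same five amino acids and compare them individually, looking for higher Phe and lower Thr and Lys on the reef. I will not lean on Leu or Val, which are less consistent.

Fourth, the real target is habitat, so I can train on the zooplankton of known origin. I will request Phe and Lys δ15N for them and the fish, add those to the carbon values, and cross-validate, since support for this approach is also slim. Nitrogen alone would be ambiguous because both reef and deep-water values can be elevated.

Finally, I will flag fish lying far from every training cluster. My caption will say which plankton the fish resemble, without claiming percentages of diet.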